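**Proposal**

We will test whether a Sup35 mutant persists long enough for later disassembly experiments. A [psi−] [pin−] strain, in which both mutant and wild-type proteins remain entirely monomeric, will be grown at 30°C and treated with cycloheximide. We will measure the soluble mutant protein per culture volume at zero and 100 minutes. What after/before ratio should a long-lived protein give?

**Review**

This infers one process from the level of one pool, which is risky if material has another way out. A metabolite, for instance, can decline in drug-treated cells, possibly through export, while still mediating the drug's effect.

For Sup35, that other route requires aggregates. In weak [PSI+] cells they trap monomer even after translation stops, so disassembly is judged against the falling wild-type signal and confirmed by inhibiting Hsp104 to restore the fall.

Your cells contain no Sup35 aggregates, so there are no ends to trap anything, and the soluble pool is the whole pool. The conventional reading holds. Expect a ratio near 1 for a long-lived protein, and treat a reproducible drop as degradation. Please proceed with the two time points as written.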